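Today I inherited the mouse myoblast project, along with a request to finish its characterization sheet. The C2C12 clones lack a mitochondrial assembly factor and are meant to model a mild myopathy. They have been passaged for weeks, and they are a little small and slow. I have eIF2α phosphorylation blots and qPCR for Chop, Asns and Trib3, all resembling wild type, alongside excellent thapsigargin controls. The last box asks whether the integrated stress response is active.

A quick "no" would turn unchanged markers into a claim that the pathway is off, and everyone using this model would inherit that claim. These cells have had time to adapt, which can mute phosphorylation and target transcription together. The thapsigargin lanes tell me only that I could see a large response. I will enter "markers unchanged, weak activation not excluded" and measure ATF4 translation.

I need a red fluorescent reporter preceded by the two upstream open reading frames of ATF4. Red alone would be confounded by these smaller cells making less protein, so the vector must also express GFP from a duplicate promoter. I will keep transduction under 50% and apply one sorting scheme to wild type and every clone.

Each line gets vehicle or ISRIB to block the response. I will titrate around 500 nM for 24 hours, and around 250 nM overnight for the thapsigargin inducibility check. Cultures must stay subconfluent so that they do not start differentiating.

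I should book the cytometer for four separate days and acquire at least 5,000 singlets per tube. For each cell I take red over GFP. The tube's median, divided by that day's wild-type vehicle median, is R. That gives me four replicates however many events I collect, and I will extend the series if they are noisy.

Clonal quirks worry me, so I will also put back the assembly factor with a C-terminal blue fluorescent tag. The comparison is R in blue cells against R in cells receiving only the tag.

My answer becomes "yes" if R stays above 1 across days and clones, and both ISRIB and add-back pull it toward wild type. I must check whether fading GFP explains the rise, and test genotype by treatment in case ISRIB lowers all lines equally.

The method's track record is short, with no defined cutoff. Extra ribosome footprints on endogenous Atf4 without extra mRNA would reassure me. Size and growth each need a separate, longer ISRIB test.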